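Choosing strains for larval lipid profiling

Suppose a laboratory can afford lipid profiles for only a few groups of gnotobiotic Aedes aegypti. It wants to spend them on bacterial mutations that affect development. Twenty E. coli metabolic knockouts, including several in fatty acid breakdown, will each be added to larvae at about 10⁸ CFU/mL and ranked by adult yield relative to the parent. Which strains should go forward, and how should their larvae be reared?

A ranking made at a heavy inoculum can place a defective strain level with its parent. On sterile fish food, MG1655 lacking fadE or fadH performs normally at about 10⁸ CFU/mL, yet from a low inoculum brings only about half to two-thirds of larvae to adulthood. The proposed shortlist could therefore omit the very strains worth profiling. Whether other pathways or diets behave this way is unknown, so all twenty need comparing at two doses.

Begin with a nominal 10³ CFU/mL, confirm it by plating, and increase it if the parent does not reliably support development. Run every strain, parent included, at that dose and the heavy one, with axenic controls. Score adulthood, stalling, deaths and timing. Measure CFU in water over time and in larvae, including fourth instars, because a shortage of bacteria could otherwise be mistaken for a metabolic effect.

Hold back strains with low counts until growth or colonization is resolved, trying an intermediate dose first. Advance those with poor development and normal counts, confirm them by complementation, and rear larvae for profiling at the dose that reveals the defect.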